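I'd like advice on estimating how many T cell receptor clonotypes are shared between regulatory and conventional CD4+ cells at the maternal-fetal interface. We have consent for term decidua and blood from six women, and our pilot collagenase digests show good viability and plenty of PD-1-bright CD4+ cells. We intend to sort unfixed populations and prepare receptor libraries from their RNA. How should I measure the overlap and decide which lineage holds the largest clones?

Settle which cells enter each tube first, because every clone inherits its lineage label from the sort. A CD127-low requirement discards those decidual Tregs that carry CD127. Meanwhile, your PD-1-bright cells that lack FOXP3 are probably expanded conventional effectors. Dropping them could hide the largest conventional clones, and calling them regulatory could credit those clones to the wrong lineage.

Begin by staining for viability, CD3, CD4, CD25, CD26, CD127 and PD-1. Within live decidual CD4+ T cells, define Tregs as CD25-high CD26-low. Define conventional cells as the broad CD25-low/intermediate population, which should mostly express CD26, and leave an unsorted strip between the gates. Place no CD127 or PD-1 restriction on either. In blood, use the familiar CD25-high CD127-low and CD25-low CD127-positive definitions, respectively.

Next, test those boundaries, because the supporting evidence is slim and not every laboratory finds the same thing. Take spare cells from several identically prepared digests, apply the surface panel, fix, and stain for FOXP3 and Helios. Locate the cells expressing both on plots of CD25 against CD26 and against CD127. For each proposed Treg gate, calculate these values:

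- Purity is gated double-positive cells divided by all gated cells.
- Recovery is gated double-positive cells divided by all double-positive CD4+ cells.

Choose boundaries that do well on both, then sort and restain a portion of each fraction.

Finally, compare repertoires within each woman at matched cell input and sequencing depth. Report overlap as shared clonotypes divided by all distinct clonotypes in the two fractions, and rank clones by frequency in each. Roughly one cell in five in the Treg fraction may not be double-positive, so a large conventional clone appearing faintly there could be contamination. Describe the lineage assignments as phenotypic, since neither these gates nor the receptor data establish whether the cells suppress.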